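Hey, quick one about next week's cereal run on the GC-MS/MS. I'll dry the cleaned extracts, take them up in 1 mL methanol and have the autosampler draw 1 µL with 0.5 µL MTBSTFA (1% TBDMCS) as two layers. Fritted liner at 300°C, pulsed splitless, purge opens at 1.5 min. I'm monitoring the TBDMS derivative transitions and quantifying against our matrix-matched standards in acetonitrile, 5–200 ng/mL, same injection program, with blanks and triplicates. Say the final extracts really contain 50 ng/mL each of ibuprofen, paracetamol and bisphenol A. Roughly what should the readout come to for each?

An analyte molecule in this method must exchange an active hydrogen for a TBDMS group during its brief stay in the liner. Ibuprofen reacts at its carboxyl group, while paracetamol and bisphenol A react at their phenolic groups, with paracetamol also able to react at its amide. In the vial and syringe, each waits underivatised. On injection, the layers mix and vaporise, leaving seconds to about a minute for reaction before transfer to the column.

In the acetonitrile standards, the solvent has no reactive hydroxyl group, so the analyte meets a large excess of intact MTBSTFA. In the samples, it arrives surrounded by methanol, which is itself readily silylated. One microlitre of methanol is about 25 µmol, whereas 0.5 µL of MTBSTFA is about 2 µmol. Each analyte amounts to only 50 pg, or roughly 0.2 to 0.3 pmol. Methanol therefore exceeds the reagent about twelvefold and each analyte about a hundred millionfold.

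Acids and phenols can react faster than methanol, and keeping the layers separate delays contact, but neither offers much protection once everything mixes at 300°C. Most of the reagent will become methyl TBDMS ether. Analyte that remains underivatised is invisible to the chosen transitions, and bisphenol A needs two successful reactions to give its usual derivative. Matrix matching cannot correct this loss because the standards never encounter methanol.

All three should therefore read far below 50 ng/mL, probably near or below the 5 ng/mL lowest standard or as non-detects, even though the calibration looks good. Any residual response will be unreliable. The fix is to dry the extracts thoroughly and take them up in 1 mL of dry acetonitrile, matching the standards. A 50 ng/mL spike taken through that drying and reconstitution should then read close to 50.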